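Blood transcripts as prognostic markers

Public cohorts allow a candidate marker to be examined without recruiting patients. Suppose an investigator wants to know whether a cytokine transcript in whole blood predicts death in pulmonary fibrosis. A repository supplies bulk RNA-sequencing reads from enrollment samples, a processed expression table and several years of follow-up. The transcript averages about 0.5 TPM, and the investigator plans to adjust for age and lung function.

Expression values are produced by software that assigns reads to annotated genes. When reads are sparse, different rules can reorder patients and alter a survival conclusion, which a single table conceals. Obtain two separately processed quantifications, naming one as primary before examining outcomes. Measure their correlation in the shared patients, standardize each as (x − mean)/SD on its log scale, and fit identical Cox models. Report the agreement and both hazard ratios with intervals, calling conflicting conclusions processing-sensitive. The supporting evidence is slim and comes from tumors, so let this comparison show whether blood behaves similarly.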